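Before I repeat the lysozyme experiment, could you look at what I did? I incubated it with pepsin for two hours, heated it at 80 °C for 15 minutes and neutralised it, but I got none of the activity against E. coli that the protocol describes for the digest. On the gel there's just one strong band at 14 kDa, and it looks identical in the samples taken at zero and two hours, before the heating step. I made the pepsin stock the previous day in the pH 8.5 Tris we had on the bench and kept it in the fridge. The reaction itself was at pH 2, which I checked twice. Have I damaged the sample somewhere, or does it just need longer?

Your pepsin was almost certainly inactivated by the pH 8.5 Tris. It denatures irreversibly above about pH 7, even in the fridge, and returning it to pH 2 won't revive it. The unchanged 14 kDa band is intact lysozyme, which has little activity against E. coli on its own. The digestion failed before you heated anything, and longer with that stock won't help.

For the repeat, I would do the following:

1. Discard the stock and dissolve fresh pepsin in cold 10 mM HCl, at around 1 to 5 mg/mL. Make it on the day and keep it on ice.

2. Check it on BSA at pH 2 and 37 °C, using about 1 part pepsin to 50 parts protein by weight. The 66 kDa band should largely disappear within 30 minutes. If it doesn't, replace the powder.

3. Dissolve fresh lysozyme, adjust to pH 2 and then add the pepsin. Use your protocol's ratio, or start at 1:50 by weight, and incubate at 37 °C. Recheck the pH after adding the enzyme and partway through.

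4. Take samples at 0, 30, 60 and 120 minutes, plus four hours if you can, and include a tube without pepsin. Neutralise each gel sample immediately to stop digestion.

5. Run a Tricine gel, since small peptides are easily lost on a standard one. Look for the 14 kDa band fading and smaller fragments appearing before you set up the bacterial assay.

6. Heat and neutralise as before, as 80 °C for 15 minutes is a normal stop. Test the digest alongside undigested lysozyme and a pepsin blank treated the same way.

Folded lysozyme is fairly resistant to pepsin, so some remaining intact protein is normal. If BSA digests but lysozyme barely changes, lower the pH to about 1.2 to 1.5, which loosens its structure, or use more pepsin and extend the incubation. Either change can alter the peptide mixture, so assay several time points. If it digests well but stays weak, compare a portion stopped unheated at pH 8.0, since heat can weaken lactoferrin digests and might do the same here.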